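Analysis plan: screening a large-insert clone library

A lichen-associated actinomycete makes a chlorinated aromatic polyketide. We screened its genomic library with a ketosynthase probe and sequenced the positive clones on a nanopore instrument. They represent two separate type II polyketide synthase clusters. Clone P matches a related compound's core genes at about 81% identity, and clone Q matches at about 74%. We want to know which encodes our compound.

Core similarity mostly records ancestry, so the producer may lose every comparison. We will search both inserts, and the genome once available, by tblastn with characterized halogenases. If only Q combines a suitable halogenase with a complete minimal polyketide synthase, we will hypothesize that Q makes the entire compound, backbone included. P earns a role only if a function is missing or experiments require it. Halogenases in both would leave the origin unresolved. This reasoning has limited, mixed support, so check the assignment by ketosynthase knockout and complementation.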